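A rule tuned on one group treats that group's properties as universal. I have met this twice in today's reading.

Sleep can be scored as periods when a mouse breaks no infrared beams. This works reasonably in lean mice, but can miss the extra sleep of obese ones, possibly because wider bodies trip beams with smaller movements.

Likewise, a warming chamber set to give one mouse strain a fever-range temperature overheats another, perhaps because the second is hyperactive and makes more heat. In both cases, the calibration belongs to the original animals.

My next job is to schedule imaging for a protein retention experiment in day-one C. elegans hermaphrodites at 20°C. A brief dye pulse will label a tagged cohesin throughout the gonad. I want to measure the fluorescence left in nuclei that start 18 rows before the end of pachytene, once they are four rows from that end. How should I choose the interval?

I need a speed, and any I borrow will describe the nuclei it came from. One row per hour is my chamber setting, the average from meiotic entry is my original strain, and later pachytene is my new one. Waiting 14 hours would leave my nuclei near row 8, so I would measure a more advanced cohort at row 4.

Nearby cutoffs don't rescue the sleep score, but my conversion can be repaired. Nuclei slow from about 1.2 rows per hour early to 0.79 in mid-pachytene and 0.57 over the last 12 rows. I need 6/0.79 + 8/0.57, or about 22 hours. Before booking the microscope, I'll photoconvert three-row bands of Dendra2-H2B nuclei in each region, follow their centres for ten hours, and adjust the interval to those rates.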